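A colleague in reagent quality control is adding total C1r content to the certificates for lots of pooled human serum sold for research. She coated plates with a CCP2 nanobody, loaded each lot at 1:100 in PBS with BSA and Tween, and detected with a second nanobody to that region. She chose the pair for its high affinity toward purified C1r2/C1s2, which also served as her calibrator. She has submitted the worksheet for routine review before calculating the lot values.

Add 5 mM EDTA to the sample diluent and repeat the run before certifying any lot. Plain PBS supplies no calcium, but it cannot be counted on to dismantle the calcium-dependent C1 already present in serum, even at a dilution where equilibrium estimates predict separation. Intact C1 probably screens the CCP2 epitopes, so a perfectly good lot could appear almost devoid of C1r. The calibrator would give no warning because it lacks C1q. The affinity figures share that weakness and say nothing about both nanobodies binding together.

The revised worksheet should specify 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.5% BSA and 0.05% Tween-20, without added calcium. She should use this for the initial 1:100 dilution, all subsequent dilutions and the calibrator. Each microgram of tetramer represents 0.52 µg of C1r. After two hours on the coated plate at 37 °C, she can wash, detect and calculate from wells inside the calibration range. One hour in EDTA at 4 °C separates purified tetramer, but she should compare it with loading straight away before making it mandatory.

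A certificate needs more assurance than the existing evidence offers, which amounts to restored detection for one pair of nanobodies. Her validation should include a serum lot and purified C1r in both the old and new diluents. Improvement restricted to the lot would support release of masked protein. She should then show that the response has plateaued with respect to EDTA, that a dilution series gives one consistent content, and that serum and EDTA plasma from the same donors read alike. C1r-depleted serum and purified C1s must stay close to background, the latter because C1r binders sometimes recognize C1s. Passing the usual spike test would only demonstrate detection of added material.

Finally, this diluent must stay out of the lots' C1 activity tests, which require the assembled complex.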